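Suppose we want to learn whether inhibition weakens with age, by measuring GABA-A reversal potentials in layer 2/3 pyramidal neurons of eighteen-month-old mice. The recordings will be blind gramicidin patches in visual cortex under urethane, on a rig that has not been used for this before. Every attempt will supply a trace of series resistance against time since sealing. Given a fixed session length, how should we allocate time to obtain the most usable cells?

Begin with what the trace measures. A newly sealed membrane conducts poorly. Gramicidin inserts cation-permeable pores, lowering series resistance while leaving cell chloride undisturbed.

The time course we can draw on belongs to one recipe. Immediately before use, warm 141 mM KCl, 9 mM NaCl and 10 mM HEPES to 37 °C. Add gramicidin A from 4 mg/mL DMSO stock to 80 μg/mL, vortex 40 seconds, sonicate 20 seconds, and back-fill. In six- to eight-week-old mice, successful patches then fall about twentyfold, to roughly 50 MΩ, within 10 minutes. Warmth, freshness and concentration might explain the speed, but that is untested.

If successes declare themselves this early, a seal still above 100 MΩ at 10 minutes is a poor prospect, as practical experience also suggests. Holding it for the customary 30–60 minutes probably wastes 20–50 minutes. The rule follows: time from the gigaseal, restart if resistance exceeds 100 MΩ at 10 minutes, and otherwise record once it stabilizes. Reject any cell whose reversal shifts suddenly and lastingly toward 0 mV, since rupture has admitted pipette chloride.

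This reasoning has two gaps. Successes might look uniformly fast because slow patches are abandoned or lost first, and the timing is not established in old mice. Both call for comparing two rates:

Restart yield = usable cells obtained under the cutoff ÷ hours spent on those attempts, including pipette changes and searching.

Waiting yield = slow patches that become usable ÷ extra hours spent holding all slow patches beyond 10 minutes.

To estimate them, log every attempt, remaking the solution if most seals fail to perforate. Once the mix gives fast patches, follow about ten slow ones for up to an hour in spare approved time, scoring losses and ruptures as failures. So few can reveal only a large advantage, and say nothing about mechanism.

Extend the cutoff if the waiting yield is higher. Otherwise, work to 10 minutes.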